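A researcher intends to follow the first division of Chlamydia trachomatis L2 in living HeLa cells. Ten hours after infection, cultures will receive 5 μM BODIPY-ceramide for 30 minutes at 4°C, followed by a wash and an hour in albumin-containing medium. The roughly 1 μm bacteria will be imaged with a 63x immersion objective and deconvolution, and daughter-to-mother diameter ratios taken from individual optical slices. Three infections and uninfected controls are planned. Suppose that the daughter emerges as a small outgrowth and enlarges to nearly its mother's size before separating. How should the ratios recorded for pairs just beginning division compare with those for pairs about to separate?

If this gave a wrong answer despite clean controls, I would suspect the choice of optical slice. A tilted pair of equal cells can be cut through one centre and the other's edge, mimicking a bud, and uninfected cultures cannot reveal that.

How large is the effect? For a 1 μm sphere to appear half its width, the plane must miss its centre by about 0.43 μm. The optical section is itself roughly 0.6 to 0.8 μm thick, so it would still include much of that cell's wider region, and the cell would tend to look dim and defocused. Choosing pairs with both members in focus removes most such cases. To erase the supposed trend, tilt would also have to affect late pairs much more than early ones, and I see no reason for that.

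I also consider resolution. Buds near 0.25 μm will be missed or measured too large, which compresses the trend without reversing it.

I therefore expect clearly lower ratios in pairs just beginning division, roughly 0.3 to 0.5 once the bud is resolvable, rising to roughly 0.8 to 1 near separation. Checking adjacent slices will confirm that each cell was measured at its widest.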